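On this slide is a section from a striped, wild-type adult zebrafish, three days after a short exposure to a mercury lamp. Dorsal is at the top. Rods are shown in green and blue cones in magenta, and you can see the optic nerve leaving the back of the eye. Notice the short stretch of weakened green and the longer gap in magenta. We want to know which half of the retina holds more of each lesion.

Most people would split the picture at the nerve, but in zebrafish that landmark is ventral of center. A rod lesion can sit above it and still lie mainly in the ventral half, so the answer comes out backward. Counting more cells cannot repair that.

Instead, run a line along the retina from edge to edge and mark its halfway point. Measure how much green lesion lies on each side, as a percentage of that half's length. Then do magenta separately, because blue cone damage may lean the opposite way.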